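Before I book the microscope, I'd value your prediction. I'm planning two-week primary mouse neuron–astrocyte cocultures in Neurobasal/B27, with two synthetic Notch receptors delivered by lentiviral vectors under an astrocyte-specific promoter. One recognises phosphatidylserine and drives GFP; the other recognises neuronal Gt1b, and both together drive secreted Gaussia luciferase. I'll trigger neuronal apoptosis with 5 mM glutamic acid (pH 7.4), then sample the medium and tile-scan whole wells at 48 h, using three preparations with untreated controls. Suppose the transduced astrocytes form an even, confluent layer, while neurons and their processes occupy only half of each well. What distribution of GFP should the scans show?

Synthetic Notch needs contact with surface-bound ligand, so an astrocyte should turn green only where it touches exposed phosphatidylserine. Two-week neurons are very sensitive to glutamate, and their dying cell bodies and processes will supply plenty, with time for GFP to accumulate by 48 h.

GFP doesn't require Gt1b, so would 5 mM glutamate kill astrocytes too and light up the whole well? That would take substantial astrocyte death. Astrocytes are far less susceptible to excitotoxicity, and a confluent layer takes up and metabolises glutamate. Millimolar glutamate can restrict cystine uptake, but standard B27 supplies antioxidants, and you've neutralised the acid. I'd expect the layer to stay healthy. A little neuronal debris may drift, though most should remain where it was attached.

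Your scans should show GFP concentrated in the neuron-bearing half, in astrocyte-shaped patches around dying cell bodies and along fragmented processes, falling off within a few cell widths of the boundary. The neuron-free half should be largely dark, and untreated wells should show only scattered positives from ordinary cell turnover.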